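A carbon coating 20 nm thick can cover its support completely, yet peel back when enough ionic liquid is deposited on it. Someone measuring how the liquid wets carbon may then be measuring droplets on bare support, despite having verified the coating beforehand.

In skin permeation tests, a patch of tiny hydrogel needles can lift out from under a loose weight beneath a liquid drug reservoir. The needles deliver nothing, and the drug seems unable to cross skin. In both cases, an attachment that survives preparation fails during use.

**Exercise**

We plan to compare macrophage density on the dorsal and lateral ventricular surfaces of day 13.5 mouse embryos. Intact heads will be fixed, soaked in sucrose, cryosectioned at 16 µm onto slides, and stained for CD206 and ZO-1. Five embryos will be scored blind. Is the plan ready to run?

**Solution**

No. The objects being counted rest on an open face and meet several liquids before anyone sees them. Adhesion that suffices at the start may not outlast such handling. The macrophages correspond to the coating and the needles, and the ventricular lining to the support and the skin. Both densities will be underestimated, and unequal losses could create a regional difference.

Slide-mounted cryosections lose and displace these cells, and an intact head is no guarantee. Needles can be clamped, but cells need a gel cover. Embed the brain in agarose with its ventricles unopened and cut 500 µm vibratome slices. Drop fresh agarose onto each, set it under a coverslip, remove the coverslip and immunostain through the gel. Count away from the cut faces, where density and position should be close to those in life.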